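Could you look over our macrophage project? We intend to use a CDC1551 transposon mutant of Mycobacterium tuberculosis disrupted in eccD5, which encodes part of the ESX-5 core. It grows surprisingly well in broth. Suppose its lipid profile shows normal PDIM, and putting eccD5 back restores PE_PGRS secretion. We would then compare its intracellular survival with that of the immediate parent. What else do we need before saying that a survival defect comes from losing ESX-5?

The detail that stands out is healthy growth without a gene that should be essential. Recovering such mutants favors suppressors, and normal PDIM does not clear yours. Mutants of this kind can make that lipid and still be hypersensitive to ampicillin plus clavulanic acid after complementation. The evidence is limited, but it comes from your very background.

Before using macrophages, bring the parent, mutant and complemented strain to an OD600 of 1.0. Place 5 µl spots of neat, 1:10 and 1:100 culture on plain 7H10 and on 7H10 containing 30 µg/ml of each drug, in triplicate. Keep the clavulanic acid in, because the native beta-lactamase could otherwise hide a leak. The parent should grow, and a known leaky control should fail.

If all three test strains grow, confirm that eccD5 is inactive. If only the mutant fails, assign that to the insertion and proceed. If the complemented strain also fails, the background is defective, perhaps through a leaky outer membrane. Then sequence or remake the mutant, and claim only the survival loss that restoring eccD5 reverses.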